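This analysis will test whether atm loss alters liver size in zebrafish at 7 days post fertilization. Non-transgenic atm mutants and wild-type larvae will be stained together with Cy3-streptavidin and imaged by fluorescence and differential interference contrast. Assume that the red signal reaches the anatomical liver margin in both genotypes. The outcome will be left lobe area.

Both genotypes will be measured from Cy3. Streptavidin areas become misleading when one group's livers stop staining, as can happen by day 7 in larvae overexpressing UHRF1-EGFP in hepatocytes. Those animals are traced by EGFP and their siblings by the stain.

Here the stain covers the entire organ in mutants and wild types alike, so a smaller red area means a smaller lobe. No reporter cross is needed. We will trace the left lobe blind to genotype, compare the Cy3 areas, and report the difference with its confidence interval.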